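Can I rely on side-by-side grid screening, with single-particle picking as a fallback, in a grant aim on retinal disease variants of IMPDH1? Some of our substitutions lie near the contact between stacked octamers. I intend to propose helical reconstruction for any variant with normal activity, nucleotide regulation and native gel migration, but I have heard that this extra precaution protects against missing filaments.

Screen each variant beside wild type by cryo-EM, matching concentration, buffer and collection conditions, with and without nucleotides. Otherwise, tracing may miss your particles: cystathionine beta-synthase P422L can look biochemically normal yet gives only dimers and occasional tetramers on ligand-free grids. IMPDH1 need not follow that lone example.

The screen shows directly what is there, while the fallback is a sensible opening attempt. Where only wild type forms filaments, propose blob-picking octamers in a box 1.5–2 times their longest axis, with a larger pick for pairs and no helical symmetry. Reserve tracing for variants with visible filaments.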